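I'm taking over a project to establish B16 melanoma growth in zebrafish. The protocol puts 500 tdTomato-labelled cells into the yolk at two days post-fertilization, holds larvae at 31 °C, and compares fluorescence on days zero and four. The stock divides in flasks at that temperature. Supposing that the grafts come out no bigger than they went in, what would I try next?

Cold would be the popular suspect, but these cells divide at 31 °C. I'd look instead at the four unobserved days, because matching values at either end of an interval can conceal a change and its reversal. Blocking protein synthesis with cycloheximide holds some transcripts down at first, yet they later catch up, probably through stress signals and lost feedback, and seem never to have been affected.

My grafts could likewise seem never to have grown. B16 can expand in yolk through day three and drop abruptly by day four, just before my photograph. I might abandon a working model.

Still, findings vary by lab, and yolk grafts can truly stall or wane while the same cells flourish elsewhere. I'd check by imaging yolk and perivitelline grafts daily at the same temperature, recording larval age too. If burden falls, I'd compare a tolerated dose of dexamethasone with vehicle. Rescue would suggest host immunity without proving it. I'd report peak/start and final/peak only if a peak appears, and otherwise final/start.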